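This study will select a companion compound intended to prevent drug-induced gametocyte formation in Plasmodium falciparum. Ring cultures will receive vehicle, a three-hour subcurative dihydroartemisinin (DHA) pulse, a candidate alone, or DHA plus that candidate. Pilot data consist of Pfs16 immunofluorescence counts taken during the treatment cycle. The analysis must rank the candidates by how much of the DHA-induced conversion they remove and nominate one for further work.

A rise in the Pfs16-positive fraction during the cycle in which rings receive DHA can occur with no measurable rise in developing gametocytes. A candidate that reverses the staining increase might therefore have prevented no conversion at all. The analysis will first establish whether there is any induction to remove.

**Primary endpoint.** Treatment defines day 0. Following washout, all arms will receive N-acetylglucosamine to halt asexual multiplication. Total parasitaemia will be measured in every arm on day 1, prior to schizont rupture. On day 4, readers will count gametocytes per red cell on Giemsa smears, admitting unequivocal D-shaped or elongated forms and excluding ambiguous round cells. Percentage conversion will equal 100 × day-4 gametocytaemia / day-1 parasitaemia. Gametocytaemia will be tabulated beside it to expose changes driven by the denominator.

**Decision rule.** Ranking will proceed only if DHA exceeds vehicle by morphology or an independent reporter. Candidates will then be ordered by the ratio of combination to DHA alone on that confirmed readout. If the increase is confined to Pfs16, we will report that induction was not demonstrated and nominate no compound as an induction blocker.

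**Secondary endpoint.** Aliquots of the same cultures will be held with ML10 and stained for Pfs16 approximately 48 hours after invasion. Results will be labelled marker positivity, and their treated-to-control ratios will be set against those from smears.

**Validity checks.** Parallel unblocked cultures must show that most parasites survive each treatment. A later smear of all arms will test for delay. Where available, a gexp02 reporter will help distinguish candidates that prevent conversion from those that kill young gametocytes.

**Scope.** Evidence for the staining discrepancy is narrow, and its cause and relevance to other drugs are unknown. Agreement between readouts will therefore also be examined in candidate-only arms. A null result will apply solely to rings within the treatment cycle.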